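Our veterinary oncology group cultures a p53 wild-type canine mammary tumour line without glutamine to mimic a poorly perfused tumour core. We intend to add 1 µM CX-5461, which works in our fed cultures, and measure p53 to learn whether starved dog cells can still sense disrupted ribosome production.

Reusing the fed-culture dose assumes that it still delivers the stress. Yet p53 responds to uL5 and uL18 left unassembled when pre-rRNA falls. Without glutamine, 1 µM may never lower pre-rRNA, even while both proteins are made. Flat p53 therefore cannot establish defective sensing.

Test vehicle, 1, 3 and 10 µM for eight hours in deprived cells, measuring pre-rRNA and p53 against deprived vehicle. Choose the lowest dose that moves both, and suspect sensing only if pre-rRNA alone falls. Rescue near 10 µM comes from colorectal cultures, so verify it in yours.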